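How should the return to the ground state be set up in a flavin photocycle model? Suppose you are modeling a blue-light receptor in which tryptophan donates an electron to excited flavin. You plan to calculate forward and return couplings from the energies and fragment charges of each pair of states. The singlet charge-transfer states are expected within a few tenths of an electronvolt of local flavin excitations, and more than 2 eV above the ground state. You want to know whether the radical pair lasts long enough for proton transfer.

Test the return coupling before it enters the model. Where local and charge-transfer (CT) states cluster, two-state fragment charge difference (FCD) can exceed multistate FCD by as much as a hundredfold or so for some recombination channels, even across a large gap. That would change a nonadiabatic rate about ten-thousandfold. Neither steady forward couplings nor clean CT character rules this out. Not every lab finds the same behavior, so establish what happens in your flavin–tryptophan pair and apply no borrowed correction.

1. Run one excited-state calculation covering all low-lying local and CT states, with several to spare. Define tryptophan as the donor and flavin as the acceptor.

2. Form the donor-minus-acceptor charge matrix Q over the ground state and the low-lying states, including every off-diagonal element.

3. Obtain the two-state return coupling for each CT state c and ground state g from V = |(Ec − Eg)Qgc|/√[(Qcc − Qgg)² + 4Qgc²].

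4. Diagonalize Q to get its eigenvector matrix U. Sort the vectors into neutral and CT sets by their eigenvalues, near 0 and ±2.

5. Form H = UᵀEU, where E holds the state energies on its diagonal. Rediagonalize within each set, applying those rotations to the whole of H. Read the return couplings between the lowest neutral state and the CT states.

6. Repeat the multistate calculation with the spare states included, to see whether its values settle.

7. Convert all three sets of couplings to rates, holding the other parameters fixed, and compare them with the proton transfer rate.

Keep the two-state coupling if the three agree. If they do not, the multistate value is a reasonable starting point, though stability alone does not prove it right. Build the photocycle on that value, and state whether the competition with proton transfer changes with the scheme or the number of states.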